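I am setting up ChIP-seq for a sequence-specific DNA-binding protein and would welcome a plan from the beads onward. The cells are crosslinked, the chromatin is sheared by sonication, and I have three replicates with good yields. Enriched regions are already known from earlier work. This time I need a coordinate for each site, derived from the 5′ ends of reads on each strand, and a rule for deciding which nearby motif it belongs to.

The usual shortcut is to tagment on the beads with Tn5, but this damages the pattern you intend to read. Sonicated fragments span the crosslink, placing forward 5′ ends to its left and reverse ends to its right. Tagmentation puts many ends on the wrong side, probably because Tn5 holds cut pieces together during washing. It also tends to favor longer inserts and adds sequence bias. Extra enzyme helps little, and correcting for the 9 bp duplication cannot separate the strands again.

The decisive choice is to ligate adapters to the sonicated ends.

1. Shear every replicate consistently toward short fragments, since those breakpoints set your resolution.
2. After immunoprecipitation, elute, reverse the crosslinks and purify the DNA. End-repair, A-tail, attach adapters with T4 DNA ligase and index by PCR.
3. Remove adapter dimers while retaining short inserts, on a gel if needed. Sequence paired-end to measure insert lengths.
4. Plot each strand's 5′ ends around strong, isolated motifs in 200 bp and 2 kb windows. The wider view exposes shoulders. Expect a broad forward lobe on the left and a reverse lobe on the right, up to about one insert length apart.
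5. Subtract background and compute (forward ends left of the motif + reverse ends right of it)/(all ends in the window). Clean separation approaches 1, while complete mixing gives 0.5.
6. Measure the lobe separation d. Move forward ends right by d/2 and reverse ends left by d/2, smooth, and take the summit.
7. Set a motif assignment tolerance from summit-to-motif distances and replicate agreement. Report candidates closer together than that tolerance as unresolved.

This advice rests on few factors, and the mechanisms are unproven, so run steps 4 and 5 on a pilot first. If you need near-base positions, you will need a method such as ChIP-exo.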